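Anyone mapping the gene-silencing complex HUSH might assume that more of its component MPP8 on a stretch of DNA means more HUSH. But MPP8 keeps other company. It can accumulate with different partners at the very places from which the complex is disappearing.

A water engineer can be misled too. A common test treats brown or cloudy culture wells as evidence of the Legionnaires' disease bacterium. Other bacteria can turn the wells, making an outlet look heavily contaminated. Both readings fail because something besides the named target gives the signal.

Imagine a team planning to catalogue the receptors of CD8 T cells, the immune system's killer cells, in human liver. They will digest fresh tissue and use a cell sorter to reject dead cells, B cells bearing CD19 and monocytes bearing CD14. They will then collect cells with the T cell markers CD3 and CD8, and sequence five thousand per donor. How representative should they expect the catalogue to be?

The sorter takes one molecule as proof of identity, following a rule developed for blood. CD14 stands for monocytes as MPP8 stands for HUSH, or cloudiness for one bacterium. In liver, though, real CD8 T cells can wear CD14, apparently borrowed from monocytes and their relatives. Here the mistaken identity sends cells to the waste, so no later test on the collected sample can reveal it. The catalogue could miss about one cell in twelve, or nearly half in some donors, and those missed are especially strong producers of immune signalling proteins.

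Laboratories disagree about how plentiful these cells are, so the team should measure them in its own fresh samples. That means giving CD14 a colour of its own and recording it without rejecting on it. Light scatter and CD3 can remove the monocytes, while strict size checks guard against two cells stuck together. The team should then collect CD8 T cells whether or not they carry CD14.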